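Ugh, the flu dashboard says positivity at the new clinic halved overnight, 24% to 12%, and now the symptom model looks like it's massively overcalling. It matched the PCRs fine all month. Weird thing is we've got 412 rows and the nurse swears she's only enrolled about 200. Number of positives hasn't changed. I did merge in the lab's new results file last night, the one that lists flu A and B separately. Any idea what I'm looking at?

Your merge has very likely given each patient two rows, one for flu A and one for flu B. That would make 412 rows 206 people, just as the nurse says. Someone with flu A gets one positive row and one negative, so the positives stay put while the denominator doubles. The model seems to overcall because its correct flags are also being scored against those negative rows.

To check, count distinct patient IDs and look at one known positive. You should find about 206 IDs, each appearing twice. Then:

- Go back to the table from before the merge, and reshape the lab file to one row per specimen, with separate A and B columns.
- Add an "any flu" column that is positive if either is positive and negative only if both are negative. Keep pending or invalid results as missing.
- Left join on specimen ID, or patient ID plus collection date, and confirm the row count stays the same.

Don't just drop duplicate IDs, since keeping the first row could throw away your flu B positives. If the pairs aren't A and B, check whether the new file was appended on top of the old results.

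Positivity should return to about 24% with the model untouched. Meanwhile, flag the dashboard figure as wrong, and check any other clinics in that file.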